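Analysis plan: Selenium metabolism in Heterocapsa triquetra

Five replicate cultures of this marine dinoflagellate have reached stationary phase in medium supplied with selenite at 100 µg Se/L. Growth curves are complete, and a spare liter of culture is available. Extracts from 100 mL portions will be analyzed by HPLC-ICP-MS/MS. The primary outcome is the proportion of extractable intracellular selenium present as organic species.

Preparation. Saline alone can leave adsorbed selenite that would bias the organic proportion downward, so every wash will contain 25 mM sodium phosphate in ice-cold 0.6 M NaCl and 2.4 mM NaHCO₃, pH 7.5. We will harvest by centrifugation (5,700 × g, 20 minutes, 4 °C), since filtration can increase carryover. Pellets will undergo three washes (3,800 × g, 10 minutes, 4 °C) and immediate freezing in liquid nitrogen.

Validation. Because evidence across species is sparse, the spare culture will first be split to receive one, two or three washes, with or without phosphate. Acceptance will rest on per-cell amounts in the extracts, with selenite checked by standard addition. Selenium-free rinses will not qualify, as they reveal nothing about bound material.

Decisions. We will proceed if selenite approaches a plateau and organic species remain stable. If selenite keeps dropping, we will test a fourth wash. If organic species also drop, we will revise salinity or spin force.

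Reporting. The residual peak will be termed putative, wash-resistant selenite, without claiming an intracellular location.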